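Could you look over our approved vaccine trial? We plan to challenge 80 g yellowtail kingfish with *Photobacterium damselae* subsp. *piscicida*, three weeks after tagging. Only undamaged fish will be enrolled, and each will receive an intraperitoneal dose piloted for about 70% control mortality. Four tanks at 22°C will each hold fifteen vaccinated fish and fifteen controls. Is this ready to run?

Most reviewers would ask whether tank differences could pass for protection, but your equal mixing takes care of that.

I paused instead at the undamaged fish. Whenever an agent has to get through a sound covering, little may arrive, and the target looks more resistant than it is. Kingfish skin and mucus probably exclude this bacterium in that way. A brief bath kills intact fish sparsely and erratically, even at 10⁷ CFU/mL, leaving too few control deaths to reveal protection. That is why bath trials use a 1–2 mm tail cut under anesthesia, which makes mortality follow dose.

For that problem to arise, though, the bacteria must start outside the fish. Your needle delivers them into the body cavity, and injection gives dose-dependent mortality without further help. Uninjured fish rarely catch the infection from tankmates, so your housing is sound too. Inject the piloted dose and run the trial as written.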